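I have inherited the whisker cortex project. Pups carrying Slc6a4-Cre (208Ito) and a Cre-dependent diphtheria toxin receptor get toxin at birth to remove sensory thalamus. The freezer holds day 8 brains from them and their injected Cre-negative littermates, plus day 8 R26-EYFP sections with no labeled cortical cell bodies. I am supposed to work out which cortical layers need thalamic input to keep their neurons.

What could the toxin reach at birth? My sections are eight days too late to say. The DNA stays recombined, but this driver's weak newborn label in layer 6 disappears within a week. A little receptor is enough, so I should expect to lose about half the Tbr1-positive cells there.

My first job is therefore a newborn reporter series, including cortex and raphe, with anything faint listed as a possible target.

Next I need brains from each day, stained for dying cells and microglia. Deep-layer death should crest around days 5 to 6, so the frozen brains could look quiet. That estimate is thinly supported, and my series will check it.

I will count all layers in fixed-width strips and report 100 × ablated / Cre-negative counts. Layers 2/3 and 5 can be specificity controls if they are unlabeled at birth.

Finally, I will electroporate the receptor into embryonic thalamus or cortex separately and dose at birth. I will call a deficit thalamic if the thalamic lesion reproduces it and removing layer 6 alone does not. Layer 6 loss is probably direct, though lost connections might contribute.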